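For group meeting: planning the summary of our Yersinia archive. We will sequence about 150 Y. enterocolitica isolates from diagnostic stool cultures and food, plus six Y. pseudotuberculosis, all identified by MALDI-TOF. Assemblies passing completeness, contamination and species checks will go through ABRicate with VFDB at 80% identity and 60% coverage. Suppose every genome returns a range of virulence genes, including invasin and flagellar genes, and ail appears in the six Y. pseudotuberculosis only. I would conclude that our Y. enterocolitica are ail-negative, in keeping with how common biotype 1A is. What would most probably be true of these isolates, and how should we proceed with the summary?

Biotype 1A is common in food and stool and usually lacks ail, so many negatives are plausible. Zero among about 150 is harder to accept, because diagnostic stool cultures ordinarily also yield pathogenic types such as 4/O:3 and 2/O:9, which carry the gene.

The isolates could have changed during subculture and storage, since Yersinia readily loses its virulence plasmid. However, ail is chromosomal, so plasmid loss would not remove it. Poor assemblies are also an unlikely explanation, given the quality checks and the recovery of other genes. Those other hits show that the search ran, but say nothing about whether its ail reference suits this species.

The six positives are more revealing. The ail of Y. pseudotuberculosis is nearly identical to that of Y. pestis, whereas the Y. enterocolitica protein is only roughly 70% identical to them. ABRicate compares nucleotides against a limited set of representative sequences. If its ail entry is of the Y. pestis type, all six Y. pseudotuberculosis would pass, while real Y. enterocolitica copies could fall below 80% identity and go unreported. That predicts exactly the proposed split by species, although the installed entry would need inspecting to confirm it.

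Most probably, the archive is a mixture of truly negative biotype 1A isolates and ail-positive pathogenic isolates that the search missed, in proportions this output cannot establish. Before the summary is written, the assemblies should be searched again with a Y. enterocolitica ail sequence, such as that of strain 8081, with a known pathogenic genome run through both searches as a control. Biotype 1A should then be assigned from phylogenetic placement, with ail reported separately by lineage.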